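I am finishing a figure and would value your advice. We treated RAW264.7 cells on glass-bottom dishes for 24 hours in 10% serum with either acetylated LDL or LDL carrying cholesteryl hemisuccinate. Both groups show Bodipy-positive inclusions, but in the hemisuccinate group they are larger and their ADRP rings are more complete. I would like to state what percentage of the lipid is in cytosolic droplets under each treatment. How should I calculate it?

Those fuller rings do not establish droplet storage. After hemisuccinate loading, ADRP can encircle lipid that appears to be endolysosomal, so a ring count could greatly inflate your percentage.

Repeat the experiment, adding a native LDL baseline and a viability measurement, and stain for LAMP-2 along with ADRP and Bodipy. Trace intensity across each inclusion in one optical section, with a LAMP-2 threshold at which your acetylated LDL droplets stay negative. An inclusion flanked by LAMP-2 peaks is an endolysosome, whether or not it has ADRP.

For each cell, the droplet percentage is 100 times the volume of ADRP-positive inclusions lacking a LAMP-2 ring, divided by total Bodipy volume. Calculate the LAMP-2-only, double-positive and unresolved shares in the same way.

Not every lab sees this pattern, so verify yours with a 96-hour particle-free chase, which should deplete droplets and leave trapped lipid. If you cannot restain, label the hemisuccinate panel "ADRP-decorated neutral lipid structures", leave the compartment unassigned, and note that endolysosomes are likely.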